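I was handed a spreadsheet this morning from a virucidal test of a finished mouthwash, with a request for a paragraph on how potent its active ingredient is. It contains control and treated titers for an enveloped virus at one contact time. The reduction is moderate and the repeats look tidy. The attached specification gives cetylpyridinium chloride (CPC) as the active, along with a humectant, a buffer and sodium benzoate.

I doubt the other ingredients add any killing, but could they subtract some? Benzoate can, possibly by orders of magnitude, and tidy repeats would never show it. The evidence is too thin to justify a numerical correction.

I need CPC alone, CPC with benzoate added back, and the mouthwash run together at matched concentration, pH, soil and time. I will compare log10(control titer / treated titer), shortening exposure if both solutions hit the detection limit. Meanwhile, my paragraph will describe the formulation and say that CPC itself is probably stronger.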